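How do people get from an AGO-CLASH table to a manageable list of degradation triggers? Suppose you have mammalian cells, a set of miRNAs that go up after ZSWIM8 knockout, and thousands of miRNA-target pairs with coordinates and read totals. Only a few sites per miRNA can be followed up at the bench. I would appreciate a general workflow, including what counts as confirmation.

The choice that matters most is what you sort on. Use the predicted strength of pairing to the miRNA's 3′ region, because that pairing usually produces the AGO conformation that leads to decay. Read totals blend expression, binding and ligation efficiency, and a real trigger may sit far down the table. Transcript expression is no better a guide. Accept chimeras as evidence of binding and avoid a high read cutoff.

Add about 10 nucleotides to the upstream side of every peak and predict its duplex. Keep a site only if it meets all these conditions.

- It has a perfect seed match of the 6mer, 7mer-A1, 7mer-m8 or 8mer type.
- It lies in a 5′ UTR, 3′ UTR or noncoding RNA, including largely nuclear RNAs.
- No run of mismatches after the seed exceeds seven.
- The miRNA's last 13 nucleotides include six or more consecutive base pairs.
- Vertebrate phyloP is positive for both the seed match and the 3′-pairing segment.

Next, give RNAhybrid the target and only the miRNA's 3′ region, and put the most negative minimum free energies first. This has not worked equally well for everyone, so see whether established triggers come near the top in your data. That check is partly circular, since the rules were modeled on them.

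Choose roughly three sites per miRNA, and verify that your cells express them and degrade the miRNA through ZSWIM8. Screen by CRISPR interference, calling a hit when two guides increase the miRNA without increasing its passenger strand. Knockdown hits can be misleading, so confirmation means deleting the endogenous site. Test each deletion with and without ZSWIM8, and combine deletions if sensitivity remains. A dominant trigger can mask a minor one.

Only a minority will validate, and you will miss unconserved triggers and those with little 3′ pairing. If you find none, look into redundancy, weak knockdown and tissue differences, then relax the criteria.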